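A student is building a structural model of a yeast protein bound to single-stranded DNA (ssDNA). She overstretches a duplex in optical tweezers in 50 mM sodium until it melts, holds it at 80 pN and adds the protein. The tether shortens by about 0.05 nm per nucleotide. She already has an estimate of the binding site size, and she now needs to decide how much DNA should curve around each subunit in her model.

**1. The usual approach multiplies shortening by site size, overlooking the second strand. Why does that matter?**

The peeled complement usually remains attached and slack. If protein couples the strands, each carries half the force and stretches less. Her model could therefore contain a curve that does not exist.

**2. How much shortening could coupling alone produce?**

Fit bare ssDNA to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Typically, contour length L is 0.565 nm/nt, persistence length p is 0.72 nm, stretch modulus S is 800 pN and kT is 4.11 pN·nm. Then x(80) − x(40) is about 0.05 nm/nt, her entire signal. This makes coupling the leading explanation without proving it, so she should not calculate a length per subunit.

**3. What should guide the model instead?**

She should attach both beads to one strand, digest the other with exonuclease and repeat at the same force in the same buffer. If most shortening disappears at comparable occupancy, it required the complement. Her model should rest on single-strand measurements at several forces, because tension suppresses real compaction.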